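A red pellet can form in a tube with no bacteria in it. I've been reading how gentamicin precipitates Congo red, the dye whose removal from culture fluid is supposed to measure bacterial polysaccharide. Whatever the antibiotic drags down gets entered as something the cells made.

My other reading concerned HIV's structural protein, Gag. Stop it anchoring to membranes with a drug, and the amount outside cells can climb even as particle release fails, probably because the assay also detects free protein. In both, the readout can't tell its intended contributor from an extra one.

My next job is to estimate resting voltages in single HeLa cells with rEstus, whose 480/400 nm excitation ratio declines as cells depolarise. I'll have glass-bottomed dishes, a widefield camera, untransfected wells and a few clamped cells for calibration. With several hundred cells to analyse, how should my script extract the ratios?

My camera is equally undiscriminating: whatever glows in a region gets added in. Sensor within the cell would be my precipitated dye, or my free Gag. In HEK293T cells it can form spots, probably acidic, that show at 400 nm but hardly at 480 nm. If HeLa cells do this, filled outlines would give me false depolarisations of varying size. I'll look at both channels first.

I can't omit the sensor as one omits gentamicin, and subtracting sensor-free wells won't remove its internal light. The script must select plasma membrane. I'll run four 3×3 ridge filters (−1, 2, −1; horizontal, vertical and both diagonals) on the 480 nm image, keep each pixel's maximum and apply an Otsu threshold. After removing stretches beside 400 nm spots, I'll use that mask for both channels, calibration cells included, and check it against hand-drawn bands before automating.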